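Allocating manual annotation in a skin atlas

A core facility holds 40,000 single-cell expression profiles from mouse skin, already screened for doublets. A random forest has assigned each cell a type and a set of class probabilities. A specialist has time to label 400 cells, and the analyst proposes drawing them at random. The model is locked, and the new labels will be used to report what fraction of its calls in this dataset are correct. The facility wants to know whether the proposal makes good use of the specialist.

Uncertainty rankings matter when the chosen cells will be used to train a model. For that purpose, one removes doublets and labels the most uncertain cells. Settling for a band near the 75th percentile tends to give a weaker classifier than even random selection.

Here the model is locked, so the choice of cells cannot alter what it learns. The labels serve to estimate a proportion, which calls for a representative sample. The analyst's random draw is correct. Choosing the most uncertain cells would generally exaggerate the error rate, and choosing any narrow band would describe only that band.

Draw 400 cells with equal probability and without replacement. Have the specialist identify them without seeing the predictions, and calculate the fraction a on which the two agree. Its standard error is approximately √[a(1 − a)/400], and a Wilson interval gives suitable confidence limits. The report should note that this figure treats the specialist as correct and mainly reflects common types, since rare ones will contribute few cells to the sample.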